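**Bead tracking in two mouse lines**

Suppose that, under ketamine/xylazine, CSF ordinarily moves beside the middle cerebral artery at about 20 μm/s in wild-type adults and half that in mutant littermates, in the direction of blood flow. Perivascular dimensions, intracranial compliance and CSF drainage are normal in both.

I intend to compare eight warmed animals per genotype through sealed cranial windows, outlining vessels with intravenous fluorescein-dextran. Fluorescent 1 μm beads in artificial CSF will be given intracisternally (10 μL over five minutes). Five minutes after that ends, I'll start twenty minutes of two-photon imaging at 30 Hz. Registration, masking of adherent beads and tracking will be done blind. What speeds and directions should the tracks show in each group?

Beads of 1 μm follow the surrounding fluid closely. They settle negligibly and diffuse only about 1 μm in a second, during which the flow carries them 10 to 20 μm. At 30 Hz, they advance roughly 0.3 to 0.7 μm per frame, which is easy to track. Registration removes tissue movement, and masking keeps stuck beads from lowering the averages.

The injection deserves a moment's thought, because 10 μL is roughly a quarter of a mouse's CSF volume, and 2 μL/min is several times its production rate. Pressure will rise during delivery, probably by a few mmHg. To distort the tracks, however, that excess would have to keep driving fluid through much of the recording. With normal compliance and drainage, it decays over a few minutes once the pump stops, so most will have gone before imaging begins, and any remainder will contribute little to a twenty-minute average. Both genotypes also receive the same volume, clear it equally well and have the same perivascular dimensions, so the injection should neither create nor conceal a twofold difference. Sealed windows and warming help preserve the ordinary flow.

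The tracks should therefore run alongside the middle cerebral artery in the direction of blood flow in both groups, towards its distal branches. Individual beads will pulse with the heartbeat and travel faster in the middle of the space than near its walls, but mean speeds should be about 20 μm/s in wild-type mice and about 10 μm/s in the mutants.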